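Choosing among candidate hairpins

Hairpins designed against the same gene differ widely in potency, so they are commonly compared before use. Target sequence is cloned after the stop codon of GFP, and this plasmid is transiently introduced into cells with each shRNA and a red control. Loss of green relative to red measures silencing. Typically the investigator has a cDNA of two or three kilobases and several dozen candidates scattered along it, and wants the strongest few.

Begin by splitting the cDNA into segments of about 400–650 bp. Clone each directly behind GFP as a separate reporter, and assay every hairpin on its matching segment, relative to that segment's empty-vector control. Although one full-length reporter seems more even-handed, long inserts can make potent hairpins appear ordinary. Sites farther from the GFP junction also tend to look weaker, which can scramble the ranking. The segment size is a working range with modest evidence behind it, so confirm the chosen hairpins on the natural transcript.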